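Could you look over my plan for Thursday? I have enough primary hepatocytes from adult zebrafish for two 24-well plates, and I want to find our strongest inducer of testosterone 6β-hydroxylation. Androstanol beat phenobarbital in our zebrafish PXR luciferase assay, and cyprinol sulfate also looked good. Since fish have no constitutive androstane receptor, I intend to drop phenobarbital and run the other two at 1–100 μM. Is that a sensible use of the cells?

Keep phenobarbital. Despite the missing receptor, it may give roughly twice the activity of androstanol, while cyprinol sulfate may do very little. Your luciferase curves indicate where to dose, but they can misorder the hepatocyte maxima, possibly because liver cells metabolize steroids and bile salts.

Center androstanol near 20 μM and extend phenobarbital to 3 mM with a viability check, since its midpoint is around 1 mM. Expose for 48 hours alongside vehicle controls, then rank by measured activity. The evidence here is thin, so let those plates settle the order.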